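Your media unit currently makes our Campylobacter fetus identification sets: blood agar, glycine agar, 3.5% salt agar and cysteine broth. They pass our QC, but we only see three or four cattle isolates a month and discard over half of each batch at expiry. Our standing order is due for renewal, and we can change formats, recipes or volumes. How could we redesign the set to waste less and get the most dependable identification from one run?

I'd replace the standing order of poured plates with a small kit that you finish on demand, and spend some of the saving on a glycine series. Subspecies venerealis, including biovar intermedius, can tolerate up to 1.1%, so a standard 1% plate can pass QC yet misidentify it as fetus.

Order the agars as 20 mL screw-capped bottles of blood-free base (plain, 3.5% total salt, and glycine at, say, 1.0, 1.1, 1.2, 1.3 and 1.5%), all from one base lot. Specify concentrations in the final volume, including blood. These should keep about three months refrigerated, subject to your QC. Melt once, cool to 45 to 50°C, add 5% blood and pour two 55 mm plates per bottle. Because cysteine oxidises, take plain broth in 5 mL tubes, add cysteine to 0.02% from frozen single-use aliquots, and suspend a lead acetate strip above it. Start with about ten kits a quarter, and use your routine blood agar for subcultures.

For each run, adjust a 48 hour culture to McFarland 1 and spot equal volumes in duplicate, since heavy inocula mimic glycine tolerance. Well-spaced spots let the isolate share plates with genetically typed fetus, venerealis and intermedius controls, plus C. sputorum for salt. Inoculate the plain plate last to prove viability, incubate microaerobically at 37°C, and read at three and five days.

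Subspecies fetus grows above 1.1% glycine and produces H2S, classical venerealis does neither, and intermedius produces H2S only. Report these as presumptive. None should grow on salt. Run a nahE PCR or MALDI-TOF alongside to confirm the species, and you could drop the salt agar altogether. Send presumptive venerealis (either biovar), borderline or trade-critical isolates for sequencing, as neither glycine nor subspecies PCR is infallible.

If pouring is a nuisance and results can wait, freeze isolates in 15 to 20% glycerol at minus 80°C and test them together on one small monthly delivery. If they can't wait, order ready-poured small plates in sealed single-run packs. Before switching, run old and new formats side by side on about ten stored isolates and your typed controls. The cutoff may differ on your medium, so check that only fetus grows above 1.1% at both readings.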